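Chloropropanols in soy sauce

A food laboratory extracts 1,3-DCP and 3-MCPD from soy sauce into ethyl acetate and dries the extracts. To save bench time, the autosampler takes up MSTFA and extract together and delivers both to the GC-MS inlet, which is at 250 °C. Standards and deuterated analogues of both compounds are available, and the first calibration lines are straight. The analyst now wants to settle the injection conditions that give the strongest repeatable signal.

Lower the inlet to about 100 °C, and optimize from there. The liner is the reaction vessel, and MSTFA boils near 130 °C. At 250 °C the reagent is probably swept away before silylation finishes. A much colder inlet also performs badly, with slow reaction, incomplete transfer and more scatter.

Begin with 60 seconds splitless, helium at 1.5 mL/min and the oven at 60 °C. Draw 1 µL of MSTFA, 0.2 µL of air and 1 µL of dry extract. Use a deactivated retention gap and a high-boiling keeper such as propylene carbonate.

Next, make a fully derivatized reference by heating equal volumes of standard and MSTFA at 70 °C for 60 minutes. Leave the septum unpierced so that volatile derivatives cannot escape. Apparent yield is the co-injection area divided by the reference area, corrected to equal injected amounts. It reflects both reaction and transfer.

Scan temperatures above and below 100 °C with about four replicates each, and choose by the yield and precision of the limiting analyte. Use absolute areas, because ratios to deuterated analogues cancel the losses.

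Even at the best constant temperature, expect yields of only a third to a half. If the inlet is programmable, start at 60 °C and ramp to 250 °C at 2 °C/s, with 120 seconds splitless. Expect roughly half for 3-MCPD and most of the full response for 1,3-DCP.

Add each labeled analogue before extraction and calibrate with the same injection, so that partial conversion still gives accurate concentrations. Check soy sauce spikes at the reporting limit, and run blanks after high standards, since a cool inlet may collect residues. For complete conversion, derivatize in vials at about 70 °C for at least 45 minutes.

The mechanism is inferred, and results elsewhere are mixed. Trust your own scan, and repeat it whenever the analyte, reagent or liner changes.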